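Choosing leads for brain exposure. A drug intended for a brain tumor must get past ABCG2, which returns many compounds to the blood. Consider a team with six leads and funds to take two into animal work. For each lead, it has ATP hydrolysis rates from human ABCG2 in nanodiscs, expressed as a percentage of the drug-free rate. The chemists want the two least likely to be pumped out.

Measure efflux before advancing any lead, including those that depress hydrolysis. Compare directional flux across ABCG2-expressing monolayers with and without the inhibitor Ko143, and favor permeable leads with little inhibitor-sensitive efflux.

Picking the lowest ATPase values could select good substrates, because reconstitution can invert the response. Topotecan, which ABCG2 exports, accelerates hydrolysis in liposomes but depresses it in nanodiscs, probably because the protein closes slowly around it. Those discs still have speed in reserve, since the smaller estrone-3-sulfate stimulates them. The evidence covers too few compounds to rank leads by size.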